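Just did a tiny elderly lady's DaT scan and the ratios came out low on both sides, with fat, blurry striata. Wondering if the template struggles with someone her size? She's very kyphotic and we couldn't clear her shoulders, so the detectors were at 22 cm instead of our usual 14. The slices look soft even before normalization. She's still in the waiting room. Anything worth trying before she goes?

Yes, keep her and rescan with the detectors closer. The 22 cm radius is much the likeliest cause, because resolution worsens with distance, spreading the striatal counts and lowering both ratios. The template can't explain slices that are soft before normalization. She needs no further injection, and ideally you'd scan within 3 to 6 hours of the dose.

1. First, spend two minutes on the projection cine and sinogram. Movement is the next likeliest cause and shows as jumps or breaks. Confirm the usual collimators, 159 keV window and reconstruction filter while you're there.

2. Put a wedge under her hips and support her knees and back. Tipping her whole body this way brings her head down toward the axis of rotation without forcing her neck. Check that she can breathe comfortably.

3. Use the head holder beyond the end of the table, with her arms low and shoulders eased down. Pad and lightly strap her head. A tilt can be reoriented afterward.

4. Move her out of the gantry until the detector edges pass just above her shoulders. Her head needn't be centered lengthwise, and you can sacrifice the cerebellum if your reference is occipital, provided the striata and occipital cortex stay in every view.

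5. Aim for 15 cm or less, though even 17 would help. Try a full rotation for clearance, then run your usual acquisition, aiming for at least 1.5 million counts.

If you can't get closer, try a noncircular orbit if your camera supports it, or a dedicated brain camera if available. Failing that, reconstruct with resolution recovery for visual reading, but don't compare those ratios with a normal database processed differently.

Record both radii and have the reporting physician look before she leaves. Ratios that rise on the repeat support a distance effect, while disproportionate posterior putamen loss or clear asymmetry suggests real disease, which she could also have.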